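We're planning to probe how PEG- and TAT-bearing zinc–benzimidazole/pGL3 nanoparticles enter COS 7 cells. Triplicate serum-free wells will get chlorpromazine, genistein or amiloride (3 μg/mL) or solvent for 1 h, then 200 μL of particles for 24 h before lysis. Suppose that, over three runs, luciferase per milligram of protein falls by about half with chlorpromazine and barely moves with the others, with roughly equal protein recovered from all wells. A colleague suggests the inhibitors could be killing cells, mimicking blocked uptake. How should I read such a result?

The signal begins as plasmid in particles, which can stay in the medium, stick to the surface or enter cells. Internalized plasmid can be recycled, degraded or released to reach the nucleus, and only that last fraction yields luciferase. Chlorpromazine could disturb these later steps, so expression is an indirect measure of entry, although reduced uptake is the simplest explanation at this modest dose, roughly 9 μM.

Luciferase then reaches the lysate only from cells that remain. Dead cells detach or leak, losing both enzyme and protein, and dividing by protein largely cancels that loss. Killing enough cells to halve the signal should also visibly reduce protein recovery, which is equal here. Toxicity is therefore an unlikely explanation.

Particles could also enter through routes left open by the other inhibitors. Genistein and amiloride are each at roughly 11–13 μM, whereas blocking uptake typically takes around 200 μM genistein and high micromolar to millimolar amiloride.

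The halving is best read as evidence that a chlorpromazine-sensitive route, probably clathrin-mediated endocytosis, contributes substantially to productive delivery, and cell death does not account for it. The two negative results cannot exclude caveolar uptake or macropinocytosis unless those doses are shown to block suitable marker cargoes.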